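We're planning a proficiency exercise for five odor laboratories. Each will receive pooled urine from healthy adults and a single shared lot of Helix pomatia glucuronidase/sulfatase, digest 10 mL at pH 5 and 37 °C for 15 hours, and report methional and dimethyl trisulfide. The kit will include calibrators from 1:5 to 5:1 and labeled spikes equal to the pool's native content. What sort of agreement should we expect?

Differences between enzyme lots would be the first concern for most organizers, but your shared lot removes them.

I'm more interested in the fact that the kit is matched to a material that participants will then transform. Even analytes with no apparent connection to a reaction can accumulate during it, since natural samples contain possible precursors that have never been identified.

If yours accumulate beyond fivefold, all five laboratories will be above the top calibrator. Some will extrapolate and others will report "greater than", and you could end up scoring a flaw in the kit as poor performance.

That is the likely result as things stand. Lacking an obvious conjugation site doesn't keep these odorants steady: the digestion typically lifts methional by a factor of about 11 and dimethyl trisulfide by about 16, through chemistry that remains unexplained. Build the kit around the digested pool. For a native content of 0.5 µg/L each, start with 55 ng of labeled methional and 80 ng of labeled trisulfide per aliquot. Those factors are approximate, so digest the pool yourselves and correct both spikes toward 1:1 before shipping. Instruct everyone to add them after incubation.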